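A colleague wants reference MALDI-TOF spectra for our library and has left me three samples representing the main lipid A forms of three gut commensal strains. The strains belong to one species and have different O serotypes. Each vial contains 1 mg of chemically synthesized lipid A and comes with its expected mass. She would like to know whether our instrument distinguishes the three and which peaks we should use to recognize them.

A rushed report would list every lighter peak as another lipid A form, when some could be fragments made by too much laser energy. That is the error I need to guard against today.

The different serotypes did make me pause. When lipid A has to be released from LPS, one strain may withstand the mild acid that works for the rest of its species, leaving a clean spectrum of only part of the material. With LPS from these strains, I would check for loss of the ladder on a gel, increase acid, SDS and time where necessary, and confirm by another hydrolysis. But these compounds were synthesized as free lipid A. They were never attached to a core, so there is no bond to cleave, and acid could only harm them. Ordinary direct analysis is appropriate.

First, I will let the vials reach room temperature and dissolve each in the supplier's recommended solvent, making working dilutions at equal concentrations.

Second, I will mix each with our normal lipid A matrix and spot it in triplicate, beside a matrix blank and calibrants spanning the expected masses.

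Third, I will calibrate in negative-ion reflector mode, set the laser just above the threshold for a good signal, and acquire all spots alike.

Fourth, I will match the main ions to the expected deprotonated masses. If peaks appear 80 Da lower, or lower by an acyl chain, I will vary the laser energy. A share that grows with energy points to fragmentation in the instrument.

Finally, I will choose the peaks that distinguish the samples in every replicate and enter them in the library with the acquisition settings. This should take one afternoon.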